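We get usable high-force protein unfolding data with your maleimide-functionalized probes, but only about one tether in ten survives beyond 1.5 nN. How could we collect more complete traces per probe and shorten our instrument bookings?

The likeliest weak point is the thiol-maleimide link, which is much stronger once its succinimide ring has been hydrolysed open. I'd try that first.

1. Couple as usual at pH 7.0 to 7.2 and rinse. Then soak in 50 mM borate, pH 8.5 to 9, at room temperature overnight, or for a few hours at 37 °C if the protein tolerates it. Opening may be incomplete, but harsher conditions attack the silane. Always couple first, because hydrolysed maleimide no longer binds thiols.
2. Treat the sample surface too if it uses maleimide, since the weaker end sets the limit.
3. Compare treated and untreated probes at the same speed, counting the fraction of fingerprinted tethers that pass 1.5 nN.

If the protein dislikes alkali, couple and hydrolyse a short peptide first, then attach the protein by sortase.

If your pickup is covalent, try a strong reversible handle such as Fgβ/SdrG. It lets you reuse the tip molecules, and repeated stretching probably strengthens their anchors by promoting ring opening, whereas a covalent tether is broken on its first pull.

If survival doesn't improve, watch the pickup rate. Steady pickup suggests that your handle is releasing or the surface anchor is failing, so check the handle's rated force and try freshly silanised, oven-cured glass. Fading pickup with a reversible handle suggests tip damage, for which amide-coupled probes are the fallback.

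To shorten bookings, prepare probes in batches beforehand, keep contact forces near 200 pN, and move to a fresh spot for each pull. Faster retraction also helps tethers survive, though it raises unfolding forces.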